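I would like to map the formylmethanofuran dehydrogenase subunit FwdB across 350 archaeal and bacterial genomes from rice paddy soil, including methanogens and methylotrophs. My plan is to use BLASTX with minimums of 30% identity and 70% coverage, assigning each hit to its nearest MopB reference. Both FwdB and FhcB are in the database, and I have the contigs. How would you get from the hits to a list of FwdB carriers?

I would verify the metal ligand before listing any carrier. FhcB is a relative without the cofactor, and apparent FhcB sequences can be assigned to FwdB even when both are in the database. Support for this is sparse, so let your own alignment show how often it happens.

Translate the hits from the contigs, because existing annotations may truncate selenoproteins. Align every one with the references, whatever its score, and hold back those incomplete between the N-terminal iron-sulfur cluster region and the ligand. Record whether the FwdB ligand column contains cysteine or selenocysteine, with in-frame UGA counted as a candidate for the latter. This is a workable screen, though how much accuracy it adds is not established.

Should only a handful have neither residue, drop them. Should many have neither, look at the neighbors of a few dozen. Nearby fwd genes or selenocysteine machinery call for another look at translation and alignment. Nearby fhc genes mean you should exclude the hit and, as a first remedy, try broader FhcB references. Then recount, and list only genomes with a ligand-bearing FwdB.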